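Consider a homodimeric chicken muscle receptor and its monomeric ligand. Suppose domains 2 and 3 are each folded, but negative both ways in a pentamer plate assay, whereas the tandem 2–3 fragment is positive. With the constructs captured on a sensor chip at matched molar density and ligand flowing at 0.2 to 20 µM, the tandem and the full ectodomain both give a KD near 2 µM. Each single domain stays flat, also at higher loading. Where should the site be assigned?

The assignment follows from what each measurement records.

1. A plate well reports prey retained after washing. For a homodimeric receptor, it can miss a single domain that binds with roughly intact affinity when immobilised for surface plasmon resonance. That matters when plate negatives are the only evidence against the single domains. Here they have been measured on the chip too.

2. The chip's response is proportional to mass at the surface. The number of captured molecules is thus proportional to capture level divided by construct mass, and equal numbers require:

   target capture = reference capture × construct mass / reference mass

   The matched surfaces therefore carry comparable numbers of single domains and tandems.

3. Let C be ligand concentration and f the fraction of sites occupied. At equilibrium, association balances dissociation, so kon × C × (1 − f) = koff × f. Writing KD = koff / kon gives f = C / (KD + C).

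4. The reference-subtracted plateau is that fraction of the saturating response, Rmax:

   R = Rmax × C / (KD + C)

5. A single domain retaining a KD of 2 µM would be half occupied at 2 µM ligand and about nine-tenths occupied at 20 µM. The injected range is ample to reveal such a curve, yet neither domain gives one.

6. The usual follow-ups for a flat trace are to load more fragment and assess folding. Both are already covered, and the responding ectodomain shows that the ligand and assay work.

7. The tandem follows the binding equation with the same KD as the ectodomain, so it contains what is needed for that affinity. This holds whether both domains touch the ligand or one supports the other.

The ordinary reading stands, with no further experiment. The tandem is the smallest fragment retaining intact affinity, so assign the site to the domain 2–3 pair.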